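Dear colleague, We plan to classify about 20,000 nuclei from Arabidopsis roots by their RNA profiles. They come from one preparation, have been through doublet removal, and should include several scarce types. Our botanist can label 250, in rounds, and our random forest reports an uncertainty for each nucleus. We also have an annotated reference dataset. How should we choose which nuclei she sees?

Most people would fear wasting her time on doublets, but you have already screened for those.

What matters is that you will be choosing from a ranked list whose top looks risky, so a spot partway down will be tempting. A learner fed only from that spot meets neither the most puzzling cases nor a fair spread of the rest. This is probably why, in cleaned single-cell data, labeling around the 75th uncertainty percentile does worse than random labeling. I suspect the same for your nuclei, where scarce root types could go unlearned, but it needs checking.

So don't treat a moderate percentile as the cautious option. Start with about 20 nuclei chosen by marker expression across the expected types. Then send her the ten with the highest entropy, retrain, and repeat, letting her reject individual artifacts. Beforehand, compare this rule with random selection on your reference, at 250 labels over about ten splits. If the advice carries over, it should give higher held-out balanced accuracy.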